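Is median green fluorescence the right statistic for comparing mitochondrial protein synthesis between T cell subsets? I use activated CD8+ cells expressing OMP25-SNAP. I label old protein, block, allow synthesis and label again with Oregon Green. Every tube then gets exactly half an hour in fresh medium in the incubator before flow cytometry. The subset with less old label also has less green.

Best answer: Medians work, but take them before that incubation. Autophagy removes green signal at 37°C, fastest in cells with little old label, so even identical timing understates their synthesis.

Wash two or three times in cold buffer after labeling, keep the tubes on ice and acquire immediately. Subtract the tag-negative median, checking that your signal clearly exceeds a freshly blocked control. Then read parallel tubes after 30, 60 and 120 minutes at 37°C with vehicle or 20 nM bafilomycin A. Dimness that develops later and is reduced by the drug indicates clearance.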